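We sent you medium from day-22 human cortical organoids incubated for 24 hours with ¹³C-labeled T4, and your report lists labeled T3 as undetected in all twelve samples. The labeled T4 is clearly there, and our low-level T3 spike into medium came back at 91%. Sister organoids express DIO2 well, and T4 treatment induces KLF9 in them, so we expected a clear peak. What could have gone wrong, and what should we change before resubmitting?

Most likely, labeled T3 was made but too little reached the medium, so measure D2 in sonicates instead. Organoids this young are rich in neural precursors, which may retain their T3, although that is unproven. DIO3 can also degrade it and divert T4 to reverse T3. KLF9 induction needs very little intracellular T3, so it fits either explanation.

Conversion may also have been low, because albumin restricts free T4 and high T4 promotes D2 degradation despite plentiful transcript. Your 91% recovery argues against extraction loss, although an unlabeled spike wouldn't validate the labeled T3 channel.

Before growing more, send us the tracer's labeling details and concentration so we can check the mass transition and calculate the smallest detectable conversion. Ask us also about testing the remaining samples for labeled reverse T3 and 3,3'-T2, which would point to DIO3.

Then sonicate rinsed, age-matched pools on ice in 0.1 M phosphate, 1 mM EDTA and 0.25 M sucrose. Pilot 50 to 100 µg protein in 200 µl with 20 mM DTT and 0.5 µM labeled T4, adding 10 nM unlabeled T3 to compete for DIO3. Avoid iopanoic acid, since it also inhibits D2. Incubate for one to three hours at 37°C, extract the whole reaction with two volumes of cold methanol, spin, and submit the supernatant. Include tissue-free blanks and, if available, DIO2-transfected cells as a positive control. If sonicates are negative too, radiolabeled T4 is more sensitive.

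Sonicates measure enzyme capacity. To test retention in living organoids, submit both medium and rinsed, snap-frozen tissue after 24 and 48 hours with tracer. Use three to five times more tissue per volume, in low-albumin medium containing selenium and no added T3. Standard B-27 contains T3, which can induce DIO3.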